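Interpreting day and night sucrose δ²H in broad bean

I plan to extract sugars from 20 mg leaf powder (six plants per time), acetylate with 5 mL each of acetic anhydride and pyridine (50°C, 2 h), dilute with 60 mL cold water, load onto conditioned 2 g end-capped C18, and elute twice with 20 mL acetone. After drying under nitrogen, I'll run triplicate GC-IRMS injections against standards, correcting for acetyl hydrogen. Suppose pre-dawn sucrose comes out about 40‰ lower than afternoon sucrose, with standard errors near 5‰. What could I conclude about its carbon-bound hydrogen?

Acetylation replaces sucrose's eight exchangeable hydroxyl hydrogens with acetyl groups and leaves its 14 carbon-bound hydrogens in place. The octaacetate has 38 hydrogens, so a corrected difference of 40‰ corresponds to about 15‰ in the measured derivative, comfortably above typical injection precision of a few per mil.

Could the preparation create that gap? The reagents are in large excess, and with the same batch used throughout, the acetyl contribution is shared and cancels from the comparison. Losses on C18 or during drying should barely fractionate such a large, involatile molecule, and would affect both sets alike.

Standard errors near 5‰ on each mean give about 7‰ on the difference, so the gap is nearly six standard errors, with a rough 95% interval of 25 to 55‰.

You can conclude that pre-dawn sucrose really is depleted in deuterium by about 40‰, averaged over its carbon-bound positions. That fits night-time sucrose being made from deuterium-depleted transitory starch, although the measurement alone doesn't identify the mechanism or the positions involved.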